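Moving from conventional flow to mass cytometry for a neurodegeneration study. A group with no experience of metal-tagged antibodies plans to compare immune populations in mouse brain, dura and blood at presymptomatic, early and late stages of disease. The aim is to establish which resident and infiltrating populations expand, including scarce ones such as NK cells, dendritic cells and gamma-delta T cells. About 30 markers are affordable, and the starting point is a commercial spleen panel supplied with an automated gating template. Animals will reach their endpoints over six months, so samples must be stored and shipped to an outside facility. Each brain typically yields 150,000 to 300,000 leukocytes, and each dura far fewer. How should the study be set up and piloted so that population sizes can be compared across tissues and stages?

Redesign the panel and gating for brain, then bank samples for barcoded batches. Spleen templates can misclassify activated microglia.

- Include CD45, CD11b, P2RY12, CX3CR1, CD64, F4/80, CD44, CD206, Ly6C, Ly6G, CD11c, MHCII, CD26, CD19, CD3, TCR gamma-delta, NK1.1, NKp46 and CD49b, and define populations with several markers.
- Exclude microglia and macrophages before gating CD3−NK1.1+NKp46+CD49b+ NK cells, since both may acquire NK1.1 in disease and mimic NK expansion. Evidence is mixed, so check in your pilot.
- Pilot perfused healthy and late-stage mice, comparing fresh flow with cisplatin-stained, fixed samples stored at −80°C and shipped. Stain fixation-sensitive markers before fixing.
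- Expect to acquire half the cells at best. Aim for 100 events per rare population, pooling dura as needed, with about six independent replicates per group.
- Balance stages and age-matched controls across batches, each with a shared reference aliquot.
- Bead-count fresh aliquots to report absolute numbers, since percentages mislead when microglia expand.

If recovery is inadequate, use spectral flow.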